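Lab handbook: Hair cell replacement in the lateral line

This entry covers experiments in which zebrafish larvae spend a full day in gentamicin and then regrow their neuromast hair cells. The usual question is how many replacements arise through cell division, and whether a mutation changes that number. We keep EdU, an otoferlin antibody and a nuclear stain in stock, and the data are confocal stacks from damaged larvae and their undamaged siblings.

The exposure lasts long enough for regeneration to begin inside it. Proliferation peaks about 12 to 21 hours after acute injury, so many precursors probably complete S phase while still in gentamicin. EdU added afterward cannot mark that replication, and damaged fish may look no different from growing controls.

1. At 4 days post fertilization, put larvae in **200 µM gentamicin and 500 µM EdU together for 24 hours**. This overlap matters most, because it catches the early divisions. Give siblings EdU alone to measure normal growth.
2. Fix part of each group at washout. Their hair cell counts let you separate survivors from later additions.
3. Keep the remainder in plain medium for 48 hours so that labeled precursors can differentiate.
4. Fix and stain for EdU, otoferlin and nuclei. Count double-positive cells through stacks of the same neuromasts in every fish. Average per larva, since neuromasts in one animal are not independent.
5. Subtract the group's mean hair cell count at washout from the count after recovery. This measures regrowth without relying on EdU.
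6. Before comparing genotypes, verify that damage raises labeling in wild types, because growth alone can give around four labeled hair cells per neuromast. If cells return without extra label, question the timing before concluding that division was unnecessary.
7. For mutants, compare one-day and two-day chases and stain for cleaved caspase-3, since a widening deficit may mean that new cells die. Report starting hair cell numbers, because neuromasts tend to regain their original size.

The evidence that late labeling fails is thin and qualitative, and it does not show that division ends at washout. When changing drug, dose or duration, pilot EdU during exposure, after it and across both. For treatments of about an hour, label during recovery, which is when the peak occurs.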